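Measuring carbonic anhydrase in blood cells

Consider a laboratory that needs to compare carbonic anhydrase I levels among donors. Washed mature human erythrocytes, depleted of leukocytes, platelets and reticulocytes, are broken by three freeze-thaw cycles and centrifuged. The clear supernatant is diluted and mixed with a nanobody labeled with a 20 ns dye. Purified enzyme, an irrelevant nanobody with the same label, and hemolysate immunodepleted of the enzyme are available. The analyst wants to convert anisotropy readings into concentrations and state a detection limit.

The choice of preparation depends on what the cells release. Nucleated cells yield DNA and RNA that stay dissolved through a hard spin. These can slow a free probe and mimic binding, so such lysates should be treated with nuclease before the assay is characterized. Mature human erythrocytes have no nucleus or mitochondria and very little RNA, and the cells that would supply more have been removed. Digestion offers little here, and ordinary matrix-matched calibration is appropriate.

The expected response follows from r = r0/(1 + τ/θ). The limiting anisotropy r0 is about 0.4, τ is the lifetime, and the rotational correlation time θ is roughly 0.6 ns per kDa. In theory, a 15 kDa probe moves from 0.12 to about 0.23 on binding this 29 kDa enzyme.

1. Clarify the hemolysate at 20,000 × g for 20 minutes at 4 °C.
2. Dilute it until the target is below probe saturation and absorbance is low at the excitation and emission wavelengths. Hemoglobin absorbs visible light strongly.
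3. Read a probe-free aliquot and subtract any optical background from each polarization channel.
4. Incubate the samples with probe for 10 minutes and read their anisotropy.
5. Subtract the reading of a parallel aliquot containing the irrelevant nanobody. If that control remains well above its buffer value after optical correction, examine nonspecific binding.
6. Prepare standards by adding purified enzyme to the immunodepleted hemolysate. Use the same material to keep total hemolysate constant across wells.
7. Fit the linear part of the curve, interpolate the unknowns and multiply by their dilution factors.
8. Calculate the detection limit as 3.3σ/slope, where σ is the standard deviation of replicate target-free blanks.

The resulting limit applies to this cell preparation at the dilution used, and both should be stated alongside it.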